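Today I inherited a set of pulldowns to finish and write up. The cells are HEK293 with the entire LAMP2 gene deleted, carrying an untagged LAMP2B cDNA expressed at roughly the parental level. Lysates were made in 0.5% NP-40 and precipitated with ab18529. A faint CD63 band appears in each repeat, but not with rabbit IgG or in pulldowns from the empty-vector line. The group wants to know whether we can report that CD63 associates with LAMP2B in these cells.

What else could have carried CD63 onto these beads? In wild-type cells, my answer would be LAMP2A. This antibody can recover a good deal of it, and LAMP2A associates with CD63 and Alix, so a weak band can be credited to the wrong isoform despite a clean IgG lane. With such cells, I would probe the eluate for LAMP2A and repeat the experiment after knocking it out.

But this line has lost the whole gene, and what was put back is a LAMP2B cDNA, which has no exon 9A to splice in. There is no LAMP2A for the antibody to catch. An extra knockout or a parallel anti-LAMP2A pulldown would tell me nothing, so I can handle this as a normal co-immunoprecipitation.

1. I will compare the inputs, making sure that equal protein was used and that CD63 is similarly abundant in the rescued and empty-vector lines.
2. I will confirm recovery of the bait. A pan-LAMP2 blot is adequate, since B is the only isoform present.
3. I will view the eluates and both negative controls at the same unsaturated exposure. The IgG lane covers sticking to beads and immunoglobulin, while the empty-vector lane shows that ab18529 does not recover CD63 without LAMP2B.
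4. I will subtract background and express the CD63 signal relative to input for each repeat, correcting for the fractions loaded.
5. I will assemble the figure with inputs, bait and controls, and state the detergent conditions.

Provided those routine checks are in order, I will write, "CD63 co-precipitated with LAMP2B in LAMP2-null HEK293 cells re-expressing LAMP2B." I will describe the recovery as modest and avoid claiming direct contact, which a pulldown from lysate cannot establish. The assignment to LAMP2B needs no further experiment.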